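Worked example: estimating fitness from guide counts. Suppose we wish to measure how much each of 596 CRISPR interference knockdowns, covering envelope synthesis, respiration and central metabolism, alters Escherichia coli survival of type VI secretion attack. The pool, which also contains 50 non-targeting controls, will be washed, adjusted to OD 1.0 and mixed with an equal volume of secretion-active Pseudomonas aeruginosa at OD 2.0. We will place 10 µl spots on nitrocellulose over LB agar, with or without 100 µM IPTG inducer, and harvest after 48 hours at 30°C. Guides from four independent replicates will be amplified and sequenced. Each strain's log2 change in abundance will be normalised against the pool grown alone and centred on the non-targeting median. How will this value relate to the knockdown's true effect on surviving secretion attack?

Consider what each correction removes. The pool grown alone accounts for a knockdown's ordinary growth cost, and centring removes effects shared by all strains. Neither removes a knockdown's particular response to living beside Pseudomonas.

Could that response be large enough to matter? Over 48 hours in a dense spot, Pseudomonas competes for oxygen, iron and carbon, and releases respiratory inhibitors such as cyanide. Respiration, metabolism and envelope knockdowns are especially likely to respond differently from controls. Losing just one doubling this way shifts a score by one log2 unit, the same as halving survival of attack. Omitting IPTG cannot separate the two effects, since both depend on knockdown, and replication simply reproduces the bias.

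We therefore need matched spots containing an isogenic, secretion-inactive Pseudomonas, and should calculate each guide's abundance with the active attacker relative to the inactive one.

As designed, the value measures overall fitness in coculture. It combines the secretion effect with a guide-specific coculture effect, and could exaggerate, hide or reverse the true effect on surviving attack.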